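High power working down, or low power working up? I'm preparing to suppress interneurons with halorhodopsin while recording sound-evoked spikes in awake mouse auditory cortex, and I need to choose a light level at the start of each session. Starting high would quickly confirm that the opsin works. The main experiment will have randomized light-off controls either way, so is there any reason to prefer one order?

Work up, and stop early. In your preparation, heavy interneuron silencing with halorhodopsin can make sound responses disappear and leave activity persistently bursty. Starting high takes that risk before you have collected anything. Your randomized controls would carry the same alteration as your lit trials, so comparing them would not warn you.

Record spontaneous firing and some reference sounds before the first pulse. Then give brief, dim pulses in silence, increasing only until spontaneous firing clearly rises. A 25–100% rise is a workable target, though it has not been shown to be a safety boundary. Judge by the spikes, because a power reading does not tell you how strongly you are silencing.

The concern rests on one lab's unquantified observation, and experience differs between labs. With transgenic archaerhodopsin, for example, bright light can raise evoked firing moderately without epileptiform activity. Test your own setup by repeating the reference recording, unlit, after calibration and at the end.

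If rate, burstiness and responses still match, keep the session. If they have shifted for good, discard the later data and try dimmer light in an unexposed mouse.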